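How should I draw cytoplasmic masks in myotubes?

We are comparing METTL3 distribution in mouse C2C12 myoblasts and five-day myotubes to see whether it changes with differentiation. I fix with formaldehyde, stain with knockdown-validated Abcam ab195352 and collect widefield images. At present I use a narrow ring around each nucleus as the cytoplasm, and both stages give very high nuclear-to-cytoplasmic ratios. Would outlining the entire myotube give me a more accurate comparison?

Either mask will give inflated ratios with that stain. In immunofluorescence, ab195352 reports nuclear METTL3 well while overlooking most of the cytoplasmic protein. It passes a knockdown test because what it does stain really is METTL3. A hidden epitope might explain the problem, but that remains unproven.

Restain with Proteintech 15073-1-AP, which picks up both pools. Try several dilutions on normal and METTL3-depleted cells, and keep whichever distinguishes them best in the cytoplasm as well as the nucleus. Haze that survives depletion should not be counted as protein.

Next, establish a sample that has cytoplasmic METTL3. A 24-hour exposure to 5 mM aspirin plus 3 mM nicotinamide can provide one in breast cancer cells. Include such a line if your muscle cells do not respond.

Fractionate sister cultures of myoblasts, myotubes and controls. Probe total, nuclear and cytoplasmic lysates for METTL3 and for purity markers such as histone H3 and GAPDH. Your existing antibody is fine here, because it detects both pools after denaturation. If you can, also put tagged METTL3 into depleted cells and check that the tag and the Proteintech antibody show the same redistribution after your formaldehyde fixation.

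When the positive control stains properly, return to the masks. For each cell, subtract each compartment's background from its mean intensity, then divide the nuclear result by the cytoplasmic one. Show both values alongside the ratio.

Look for the same direction of change in blots and images, without expecting identical numbers. A cytoplasmic gain seen only in clean fractions points to an antibody problem. So does nuclear fading with flat cytoplasmic staining and steady total protein.

These checks matter because the advice traces to one laboratory and needs validating for your cells and lot. If you cannot buy another antibody, answer the question by fractionation.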